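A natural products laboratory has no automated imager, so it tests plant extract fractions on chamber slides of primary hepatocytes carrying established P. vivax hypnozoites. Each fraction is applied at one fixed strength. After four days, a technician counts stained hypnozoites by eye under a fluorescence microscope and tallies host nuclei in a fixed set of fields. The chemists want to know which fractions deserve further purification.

Dilute tenfold and a hundredfold, and test again, any fraction that removes about a fifth or more of the host nuclei, regardless of its parasite tally. The reason follows from what the technician sees.

The tally is the sum of unharmed hypnozoites and damaged ones that have not yet been cleared. Increasing the strength of an active fraction moves parasites from the first group into the second. While hepatocytes are healthy, clearance empties the second group and the sum falls. Once they are injured, clearance often stalls and the sum rises again. The same high tally can thus arise from too little activity or from too much extract, and counting by eye does not remove that ambiguity.

Purifying only the fractions with low tallies could therefore discard a rich source of active material. Dilution separates the cases, since a selective fraction reproducibly lowers the tally at a strength that preserves nuclei.

Most toxic fractions will probably be nonselective. Evidence for the rebound comes from one platform, so plot both counts against dilution to see whether it occurs on these slides.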